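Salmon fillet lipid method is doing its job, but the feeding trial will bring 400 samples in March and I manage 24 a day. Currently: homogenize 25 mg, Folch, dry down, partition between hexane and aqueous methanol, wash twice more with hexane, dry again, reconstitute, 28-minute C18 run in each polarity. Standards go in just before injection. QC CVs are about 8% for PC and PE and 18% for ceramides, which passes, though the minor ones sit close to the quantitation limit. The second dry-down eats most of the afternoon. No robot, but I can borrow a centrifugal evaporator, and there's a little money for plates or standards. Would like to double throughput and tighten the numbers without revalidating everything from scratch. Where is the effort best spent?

Put the effort into earlier standard addition, the evaporator and run time. Two 28-minute runs on 24 samples already take over 22 hours, so faster preparation alone won't double your output.

First, add the standards to the homogenate, including a labeled ceramide. They currently correct for no preparation losses, and variable loss into hexane probably contributes to that 18%. That loss rises steeply with water in the methanol, so measure the water accurately. On pooled extract, try 2% water and fewer hexane washes, which should save ceramide and time, but check triglyceride carryover because salmon is fatty. Reconstituting in a smaller volume may also help the minor ceramides, provided PC doesn't saturate.

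Next, borrow the evaporator, confirm that it tolerates your solvents, and dry 48 tubes at once at about 30 to 35 °C. Aqueous methanol is slow, so use a timed run while extracting the next batch. I would buy standards before plates, since chloroform leaches plastics.

Then drop to one injection, keeping the gradient. Use polarity switching if you still get about 12 points per peak. Otherwise, positive mode covers all three classes, with negative runs on pooled samples for acyl assignments. Allowing for QCs, expect about 45 samples daily. If both runs are essential, freeze the extracts and book about 18 instrument days.

Before March, bridge the methods with about 20 samples and six QC replicates, checking bias, precision and quantitation limits. Expect concentrations, especially ceramides, to rise now that losses are corrected, and randomize diets across batches.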